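# Retaining sucrose in large ribosomal subunits for cryo-EM

Gradient-purified large ribosomal subunits that are stored frozen can aggregate and lose peripheral rRNA order when prepared with little sucrose, even on continuous carbon. If you minimize sucrose for contrast, you can reach about 2 Å and still mistake preparation-dependent disorder for biology.

Global resolution mostly reflects a particle's rigid core, and weak density alone cannot distinguish motion from damage.

The benefit of sucrose rests on limited evidence from salt-washed human HeLa 60S subunits. Sucrose may keep particles away from the air–water interface, or it may simply protect the stock during filter concentration or freezing. Which stage needs it isn't established, so retain it throughout.

## Procedure for human 60S

1. Dilute the gradient fractions (500 mM KCl) sixfold in 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂, 2 mM DTT and 8.56% sucrose, giving about 12% sucrose.
2. Concentrate on a 10 kDa centrifugal filter and snap-freeze.
3. For grids, dilute to 200 nM subunits and 1.2% sucrose. A workable buffer is 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT.
4. As a workable plunging routine, apply 4 µL to glow-discharged holey grids coated with 2 nm continuous carbon. Wait 40 seconds at 4 °C and 85% humidity, blot for 2 seconds and plunge.

Compared with 4% in the stock and 0.2% on the grid, these sucrose levels give less aggregation, more uniform ice and a better-ordered periphery. Any contrast loss still permits resolution better than 2 Å. Expect the expansion segments and L1 stalk to remain weaker than the core.

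## Other samples

The benefit may differ with unfrozen stock or another support, and these amounts shouldn't be assumed optimal. For similar subunits, keep sucrose in the stock and include a grid at about 1% in your first screen, which costs almost nothing. Much smaller particles need their own contrast check.

If your conclusion depends on weak peripheral density, split one pool between your usual method and this procedure. Compare aggregation on duplicate grids, then compare maps at equal particle numbers, filtered to about 6 Å. Recovered density points to a preparation effect, but unchanged density does not prove that the disorder is biological.

## When to remove sucrose

Reading weak density as mobility is justified when classification recovers the intact element in distinct functional positions. Low sucrose, 4% in the stock and 0.2% on the grid, is adequate when only the 60S core matters. If your sucrose-free preparation already gives dispersed particles and clear density where you need it, keep your method. Otherwise, retain sucrose.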